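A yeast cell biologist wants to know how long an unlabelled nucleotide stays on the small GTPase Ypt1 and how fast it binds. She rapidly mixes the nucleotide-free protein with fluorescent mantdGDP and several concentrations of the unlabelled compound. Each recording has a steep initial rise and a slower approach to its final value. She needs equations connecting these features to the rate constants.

Begin with an equally long recording without competitor, because the slow amplitude can have two sources.

Let a fraction f of the protein be ready to bind. Excess probe M and competitor C capture it in proportion to their association rates. With x = kon,C[C]/(kon,M[M]), the fast share of the final signal is

A = f/(1 + x),

provided the probe eventually fills every site. The slow share is therefore

1 − A = fx/(1 + x) + (1 − f).

The first term represents competitor replacement, and the second represents protein slowly becoming able to bind. Assuming f = 1 gives an apparent x of (1 + x)/f − 1. For f = 0.75 and x = 1, this overstates the on-rate about 1.7-fold.

Omitting competitor makes x zero and isolates the second term. Such a pool is inferred for KRas, but Ypt1 needs its own test. Fit the control by numerically integrating one-step binding. If a slow rise remains unexplained, add non-binding ⇌ competent, initially at equilibrium, to the two binding reactions. Fit every recording together to obtain kon,C and koff,C.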